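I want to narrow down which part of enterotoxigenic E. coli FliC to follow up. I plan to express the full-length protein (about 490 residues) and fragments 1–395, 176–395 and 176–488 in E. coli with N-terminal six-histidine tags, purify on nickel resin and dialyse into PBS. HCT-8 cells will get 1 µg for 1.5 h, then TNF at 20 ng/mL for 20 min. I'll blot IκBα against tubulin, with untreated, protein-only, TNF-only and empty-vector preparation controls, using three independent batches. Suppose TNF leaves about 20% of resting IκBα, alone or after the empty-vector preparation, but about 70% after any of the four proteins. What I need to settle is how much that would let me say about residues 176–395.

Let's draw the four constructs as bars. They overlap at 176–395, and that piece alone lifts the remaining IκBα from 20% to 70%. The empty-vector preparation does nothing, which argues against buffer or ordinary host contaminants.

We should notice that all four also share the histidine tag. To explain the result, six histidines would have to block much of the TNF response themselves, or create the same activity in four different proteins. That is unlikely for a small tag at this dose, especially one attached at two different positions, residues 1 and 176. Masking is no concern, since every construct works.

Next we compare doses. One microgram of the 220-residue fragment contains roughly twice as many molecules as one microgram of full-length protein, and 70% could be a plateau. That prevents us from claiming equal potency, but the fragment is still active.

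We can therefore say that residues 176–395 are sufficient to reduce TNF-induced IκBα loss under these conditions, with both terminal regions dispensable. We haven't shown that the region is necessary, because no construct lacks it. It is the right piece to follow up, using smaller fragments at equal molarity and a 176–395 deletion to test necessity.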